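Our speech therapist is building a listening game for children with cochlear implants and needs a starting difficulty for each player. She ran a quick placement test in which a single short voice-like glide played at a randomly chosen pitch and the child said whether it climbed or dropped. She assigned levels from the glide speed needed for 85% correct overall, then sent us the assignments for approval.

These levels may misplace players. Children partly answer "climbed" because a sound is high, even with pitch randomized, so steep drops can be missed by a child who hears the change.

Redo placement with a reference glide followed, in random order, by its repeat and its reversal over the very same frequencies. Have the child pick the mismatch. Test well to either side of 2.5 octaves/s, and fit each direction with generous lapse limits. Since many children never reach 85%, assign levels where z(P_rising) + z(P_falling) = 0.77, with P the fitted accuracy and z the inverse normal function.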